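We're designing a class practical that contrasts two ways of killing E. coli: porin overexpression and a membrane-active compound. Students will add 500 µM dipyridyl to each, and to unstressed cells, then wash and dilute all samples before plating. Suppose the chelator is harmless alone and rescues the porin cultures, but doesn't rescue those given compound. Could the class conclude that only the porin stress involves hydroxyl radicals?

Most people would ask about compound carrying over onto the plates, but your washing and dilution deal with that. I would look instead at how a control from one setting is being used to vouch for another. An intervention's effect depends on the state of the cell, so it can relieve one injury while aggravating a different one.

Your porin cultures would show that dipyridyl can protect, and your unstressed cultures that it can be tolerated. Neither reveals what it does alongside the compound. Students could declare radicals absent from the tube that contains the most.

That is a real possibility: dipyridyl can pass both those controls and still increase the radical signal, DNA breakage and death caused by a membrane-active compound. Nobody knows how often, and other laboratories find protection with other agents, so try yours before term.

Treat three independent cultures with solvent or compound at 0, 250 and 500 µM chelator. Pair every count with flow cytometry for the radical probe hydroxyphenyl fluorescein, including no-dye samples. Also compare both stresses with and without oxygen, omitting dipyridyl and using anaerobic starters and purged medium. Include the porin arm because even a stress that chelation relieves can remain lethal anaerobically.

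If students have only unchanged survival to go on, have them write that suppression during co-treatment was not verified, and that the role of radicals remains unresolved.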